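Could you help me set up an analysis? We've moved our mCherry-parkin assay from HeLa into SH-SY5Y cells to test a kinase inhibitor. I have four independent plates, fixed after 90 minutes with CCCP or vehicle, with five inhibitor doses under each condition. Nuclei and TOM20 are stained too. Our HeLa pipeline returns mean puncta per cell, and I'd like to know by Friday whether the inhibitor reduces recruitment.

Your images should be enough, but the score probably needs changing. SH-SY5Y cells tend to collect parkin into one or two large puncta. These can shrink and fade under an inhibitor while their number holds steady, so a good CCCP response does not validate counting.

1. Open only the controls. Confirm the morphology and raise any size limit that excludes big clusters.
2. If puncta are few and large, adopt two primary readouts: summed punctum area per cell, and mean punctum fluorescence over that cell's mean remaining cytoplasmic fluorescence. Tally cells lacking puncta, which get zero area and no ratio.
3. Assess control separation as (median₁ − median₂)/√(MAD₁² + MAD₂²), where the groups are CCCP and vehicle, and MAD is 1.4826 times the median absolute deviation across wells.
4. Plot area, ratio and count against dose for every plate, with and without CCCP.
5. Check nuclei for cell loss and TOM20 for altered clustering, which can also change area.

Falling area and intensity would support reduced recruitment at 90 minutes. Follow up with a time course, since these cells may respond more slowly and the inhibitor may delay them further.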